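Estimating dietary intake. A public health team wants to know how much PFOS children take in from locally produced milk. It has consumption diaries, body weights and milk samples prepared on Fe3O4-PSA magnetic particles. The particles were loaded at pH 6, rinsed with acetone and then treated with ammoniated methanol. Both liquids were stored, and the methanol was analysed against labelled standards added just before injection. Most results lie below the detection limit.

The usual approach substitutes half the detection limit for each non-detect and proceeds to calculate intake. Here that could greatly understate exposure, because the measured liquid probably missed most of the PFOS. Unlike a weak anion-exchange cartridge, this sorbent releases long-chain PFAS into acetone alone, within about 30 seconds. Standards added at injection cannot correct that loss.

Send the stored acetone for analysis in fluoropolymer-free containers before estimating anything. The split between solvents is inferred from limited evidence, so also take spiked and unspiked control milk, with blanks, through the same sequence. Add labelled standards after elution and calculate each fraction's percentage recovery as 100 × (found − unspiked) / added, allowing for aliquots. Use this to judge whether the acetone result accounts for the PFOS adequately. If it does not, or if the acetone has been lost, extract fresh milk with standards added at the start, freezing out the fat and eluting with acetone.

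Only then calculate daily intake as concentration (ng/g) × milk consumed (g/day) / body weight (kg).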